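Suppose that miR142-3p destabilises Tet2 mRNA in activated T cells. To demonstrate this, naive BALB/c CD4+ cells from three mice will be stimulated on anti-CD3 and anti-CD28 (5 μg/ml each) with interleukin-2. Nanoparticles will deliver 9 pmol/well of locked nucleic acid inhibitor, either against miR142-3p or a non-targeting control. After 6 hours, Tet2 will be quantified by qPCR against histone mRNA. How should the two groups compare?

The qPCR responds to Tet2 transcript abundance relative to histone mRNA. miR142-3p is abundant in T cells, so sequestering it should slow Tet2 decay, and six hours is a reasonable interval for nanoparticle uptake and some accumulation of a short-lived regulatory transcript.

A fall in histone mRNA would give the same signal, since many histone transcripts track DNA replication. However, naive cells have not reached S phase six hours after stimulation, so a proliferation difference has little opportunity to distort the reference.

The oligonucleotide could also raise Tet2 independently of miR142-3p. If the proposed regulation were absent, general effects of the particles and locked nucleic acid chemistry would appear in both groups, leaving a ratio near one. A false positive would require a sequence-specific interaction that happened to raise Tet2 as much as relief of repression would. That is possible, but nothing here suggests it, and it is much less likely than binding to the abundant, fully complementary target.

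The inhibitor group should therefore show more normalised Tet2 mRNA than the non-targeting control. The increase should be modest, roughly twofold or less, as is typical when one microRNA is blocked. This would support the proposed destabilisation, although abundance alone does not establish direct binding.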